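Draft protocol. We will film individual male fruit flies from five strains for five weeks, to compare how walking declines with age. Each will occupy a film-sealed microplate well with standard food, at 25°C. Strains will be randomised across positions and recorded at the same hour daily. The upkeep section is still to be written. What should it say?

Comments. Edge effects would be most readers' concern, but randomised positions keep them from favouring a strain.

Whatever upkeep you choose will be imposed on five different genotypes, and a uniform procedure penalises those whose needs lie furthest from it. An antibody against the cell-death protein BAK, for instance, blocks the human form after incubation on ice, yet seems inactive against the mouse form unless allowed to bind in the warm.

Your equivalent setting is the time between plates. If it is too long, sensitive strains will lose flies early, leaving their late walking scores to a few possibly unrepresentative survivors. Some strains tolerate a week and others don't, apparently because droplets condense in sealed wells. Drying food seems the lesser hazard, and larger wells don't help and may harm old flies.

1. Use 96-well plates with about 170 µL of food per well, cooled and surface-dried before sealing.
2. Aspirate all strains into fresh plates every 2–3 days, through crosses cut in the film, keeping their positions.
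3. Log droplets and wet or stuck bodies at each transfer.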